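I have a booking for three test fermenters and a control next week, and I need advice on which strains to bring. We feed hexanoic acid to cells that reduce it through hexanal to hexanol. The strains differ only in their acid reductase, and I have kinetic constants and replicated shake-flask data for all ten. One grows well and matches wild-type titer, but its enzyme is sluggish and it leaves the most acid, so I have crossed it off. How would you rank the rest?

The usual ranking rewards speed and acid consumption, but it assumes that unused acid means insufficient enzyme activity. Hexanal made faster than it is cleared can injure cells and be oxidized back to acid, giving the same symptom. Flasks may run too slowly to reveal this, so your rejected strain could be the best in a fermenter. Put it back.

Retain every strain with healthy growth and a titer near wild type, allowing for replicate noise. Order them by kcat × S/(Km + S) across plausible substrate levels S, cross-checking with kcat/Km. Alongside the wild-type control, bring the top flask producer, the slowest retained strain, and one from the widest activity gap left.

Take time courses of hexanol, acid, cell density and, if possible, hexanal. If lower activity improves both growth and conversion, check whether weaker induction of wild type does likewise. Repeat the winning run and test it under feeding before mutating further. Support for slow variants is limited, enough to justify one vessel but not all three.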